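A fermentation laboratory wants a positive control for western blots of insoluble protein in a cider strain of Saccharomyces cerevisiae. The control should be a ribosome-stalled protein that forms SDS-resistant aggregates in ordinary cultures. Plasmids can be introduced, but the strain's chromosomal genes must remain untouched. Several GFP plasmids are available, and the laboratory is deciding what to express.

Visible aggregates require chains that survive, acquire sticky tails and accumulate. Ltn1 marks stalled chains on lysines, so removing lysines favours survival and Rqc2's alanine-threonine tailing. Accumulation does not automatically follow: lysine-free GFP is scarce and, stalled at rare arginine codons, gives no visible aggregates in plain extracts.

Therefore, choose a carrier that tolerates the substitutions. Express lysine-free HA-tagged Protein A ZZ, stalled at a hammerhead-cleaved mRNA end. Keep both elements, because their separate contributions are unknown. In this strain, confirm that stop-codon controls accumulate similarly with and without lysines, then look for aggregates.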